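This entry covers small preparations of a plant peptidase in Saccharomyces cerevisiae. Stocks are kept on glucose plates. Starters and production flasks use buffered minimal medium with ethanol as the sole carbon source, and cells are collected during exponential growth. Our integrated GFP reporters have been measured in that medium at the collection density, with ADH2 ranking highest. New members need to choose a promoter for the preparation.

Rankings from ethanol cultures can mislead when production relies on an unfed minimal glucose batch running out of sugar, where ADH2 may stay weak. These flasks grow on ethanol from the starter onward, so the existing ranking applies. Use ADH2.

1. Confirm that the reporters share a locus and terminator, because copy number and terminator differences can masquerade as promoter strength.
2. Record N = FL / sqrt(FSC × SSC) from mean fluorescence, forward scatter and side scatter, to correct for cell size and complexity. Report 100 × (N / Nref − 1), taking Nref from GFP-free cells grown alongside, to express the signal as a percentage above autofluorescence.
3. Replace GFP with the peptidase gene behind ADH2 and the runner-up, since a different protein can change the order.
4. Grow and collect both strains as usual, so that production matches the conditions in which the promoters were ranked.
5. Compare growth and enzyme titre, and keep the better producer. Both measurements matter because a culture can grow well simply by making very little.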